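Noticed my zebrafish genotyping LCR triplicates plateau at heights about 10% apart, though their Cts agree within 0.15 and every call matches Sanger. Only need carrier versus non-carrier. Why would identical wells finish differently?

Wells are never quite identical, and a 10% spread in plateau height is normal. With Cts within 0.15 and every call matching Sanger, your assay is working and there is nothing to fix.

Ct reflects how much target you started with and is measured while reagents are still plentiful. The plateau mostly reflects how much probe was available to ligate and how well the instrument sees that well. The usual contributors are these:

- Small pipetting differences change the amount of probe and dye. In LCR the probes themselves become the product, so a little more mix gives a higher ceiling while barely moving the Ct.
- Illumination and detection vary across the block, so some positions, often near the edges, read consistently brighter or dimmer.
- Bubbles, condensation, slight evaporation and differences in the seal or plastic alter how much light reaches the detector.

If you're curious which applies, look back at a few old plates. The same positions running low each time point to the instrument, while random scatter suggests pipetting or sealing. Spinning the plate briefly and pressing the seal down evenly may tidy the curves, but it isn't worth a separate experiment.

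For carrier versus non-carrier, keep making calls from Ct and leave plateau height out of the decision. Set the threshold in the exponential part of the curves, well below the lowest plateau, and run a known carrier, a wild type and a no-template control on each plate. LCR can eventually produce background even without the target allele, and that can climb to a similar height, so the useful measure is how much earlier carriers cross than wild types. Your Sanger-confirmed fish give you the data to place a cutoff in that gap.

Repeat a fish only if it falls between the two groups or its replicates disagree on the call. A poor fin-clip extraction can make a carrier look late, so re-extract or sequence any borderline animal before discarding it.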